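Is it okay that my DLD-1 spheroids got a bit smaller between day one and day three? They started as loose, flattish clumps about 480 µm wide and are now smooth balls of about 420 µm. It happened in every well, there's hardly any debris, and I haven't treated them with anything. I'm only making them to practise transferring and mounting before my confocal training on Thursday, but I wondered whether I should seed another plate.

Yes, that's normal, and you don't need another plate. DLD-1 cells first settle into a loose, flat aggregate, then pull together as their cell contacts strengthen, so the width drops as the spheroid rounds up. Smooth edges, little debris and the same change in every well all point to healthy compaction. They should hold their size or start growing again over the next few days.

If Thursday is more than a couple of days away, gently replace half the medium every two to three days. For transfers, use a wide-bore or cut P200 tip rinsed in 1% BSA so they don't stick, and let them sink to the opening so you can deliver them in a small drop. Mount them with a spacer about 0.5 mm deep to keep the coverslip from squashing them.

On the confocal, expect to see only the outer 50 to 100 µm clearly unless you clear them. A dark centre at this size is usually just light scattering and limited dye penetration.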